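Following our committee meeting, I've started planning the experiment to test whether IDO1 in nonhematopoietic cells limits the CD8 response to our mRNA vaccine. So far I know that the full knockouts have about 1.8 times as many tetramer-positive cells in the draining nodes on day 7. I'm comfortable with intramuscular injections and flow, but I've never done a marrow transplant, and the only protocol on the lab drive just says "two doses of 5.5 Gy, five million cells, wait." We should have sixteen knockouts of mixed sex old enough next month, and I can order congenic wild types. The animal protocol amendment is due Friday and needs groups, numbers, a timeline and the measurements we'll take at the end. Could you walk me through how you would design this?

I'd request four groups: wild-type or knockout marrow into wild-type or knockout hosts. The key comparison is between hosts given wild-type marrow, while knockout marrow tests the hematopoietic contribution. List seven vaccinated and four unvaccinated mice per group, and the same for unirradiated controls of both genotypes.

Your sixteen knockouts cover the key comparison with spares, so start there and breed for the rest, including two knockout donors. Order sixteen CD45.1 wild types to match. Balance sexes, sex-match donors, and use two extra CD45.2 or CD45.1/2 donors if you want to track wild-type controls. Seven per group detects 1.8-fold with roughly 80% power if your coefficient of variation is 35%. If it's higher, add the spares. Request a repeat cohort and 15% for losses.

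Give the two 5.5 Gy doses three to four hours apart, confirming the dose with your facility, then inject five million cells intravenously within 24 hours. Get injection training now. Include two weeks of antibiotic water, wet food, daily checks for three weeks and a 20% weight loss endpoint.

Check blood chimerism at week 8, aiming above 90%, vaccinate at week 10 and harvest seven days later. Make absolute tetramer-positive CD8 counts in draining nodes your primary endpoint. Add total node cells, spleen counts, IFN-gamma after peptide restimulation and serum kynurenine/tryptophan. Stain for both CD45 alleles, since some host T cells survive.

First check that each group's nodes swell relative to its unvaccinated controls, since irradiation plus a host deficiency might impair lymphocyte recruitment and mask extra expansion. With comparable swelling, higher counts in knockout hosts would implicate radioresistant cells, which include some macrophages as well as stroma.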